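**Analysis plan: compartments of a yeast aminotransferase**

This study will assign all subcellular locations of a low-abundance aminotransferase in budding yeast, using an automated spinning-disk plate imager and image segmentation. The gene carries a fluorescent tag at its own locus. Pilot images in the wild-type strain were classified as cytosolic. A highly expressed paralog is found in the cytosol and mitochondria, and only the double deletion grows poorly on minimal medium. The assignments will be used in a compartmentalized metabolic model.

**Rationale.** The pilot cannot exclude mitochondria. A scarce protein may be undetectable in one compartment while its abundant, redundant paralog is present. Longer exposures or more wild-type wells leave that condition unchanged, so genotype will be the main experimental variable.

**Primary comparison.** The same native-promoter fusion will be imaged in wild type and in a verified deletion of the paralog, on the same plates. The slow-growing double deletion will be avoided because poor health complicates interpretation.

**Secondary comparison.** The fusion will be expressed from the strong TDH3 promoter in wild type to test whether abundance limits detection.

**Controls.** All wells will receive a mitochondrial dye. The tagged paralog will serve as the positive control, and untagged, dye-only cells of each genotype will define background thresholds.

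**Acquisition and scoring.** Strains will be imaged at the same growth stage, with settings matched between genotypes and chosen for faint mitochondrial signal. The pipeline will use single optical sections, because projections can create false overlap. A cell will count as positive when its mitochondrial signal exceeds both the background threshold and the adjacent cytosol. The outcome will be the fraction of positive cells per independent culture.

**Decision rules.** Signal in both the deletion and the strong-promoter strain will support mitochondrial targeting. Signal confined to the strong-promoter strain will be flagged as possible mistargeting. Each assignment will carry its genotype and promoter, and mutant intensities will not enter the model as wild-type amounts.

**Validation.** RT-qPCR will test for compensatory induction of the tagged gene in the deletion. Wild-type mitochondrial proteomics will be consulted for independent support.

**Limitations.** The basis for this design is qualitative and comes from one plant paralog pair. We will therefore restore the paralog and check whether any new signal recedes. No mechanism, including competition for import, will be inferred.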